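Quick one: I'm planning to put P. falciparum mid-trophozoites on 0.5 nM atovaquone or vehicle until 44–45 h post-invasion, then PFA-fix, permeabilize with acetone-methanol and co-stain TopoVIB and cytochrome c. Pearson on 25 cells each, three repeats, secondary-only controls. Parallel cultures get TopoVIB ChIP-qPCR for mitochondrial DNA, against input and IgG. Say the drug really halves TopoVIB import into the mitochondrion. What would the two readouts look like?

Both should fall. You'd see a lower Pearson coefficient between TopoVIB and cytochrome c, and less mitochondrial DNA recovered in the TopoVIB ChIP.

In vehicle cells, the mitochondrial pool of TopoVIB should follow the branched cytochrome c pattern. With drug, that overlap should weaken, leaving a larger share of the signal outside the organelle. Pearson won't necessarily halve, since it measures how well two patterns match and also depends on nuclear and cytoplasmic staining. Compare the means of the three repeats, treating each set of 25 cells as one replicate.

For ChIP, percent input should drop towards IgG while staying above it, assuming good enrichment in vehicle. Roughly half the specific signal is reasonable if binding tracks the amount imported, though protein that entered before treatment would soften the drop.

Could atovaquone simply lower TopoVIB or cytochrome c levels and mimic this? Pearson is insensitive to uniform dimming, so either stain would have to fade towards background, which is unlikely with less than one cycle at a roughly IC50 or lower dose. The ChIP doesn't depend on cytochrome c, and input normalisation handles changes in mitochondrial DNA amount. Less total TopoVIB could deepen the ChIP drop, but that pushes the same way as the import defect you've specified, so the prediction holds.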